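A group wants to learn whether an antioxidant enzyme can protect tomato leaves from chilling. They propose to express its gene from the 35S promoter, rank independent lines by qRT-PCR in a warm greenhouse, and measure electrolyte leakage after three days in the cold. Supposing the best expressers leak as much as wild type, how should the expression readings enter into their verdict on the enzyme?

The verdict depends on the transcript present during chilling, which equals the warm level multiplied by the fraction retained. Greenhouse ranking silently sets that fraction to one. Yet salt removes much of the 35S-driven SmAP2-17 transcript in Arabidopsis, so steady expression in chilled tomato deserves a check.

The fraction follows from how Ct values are generated. Amplification reaches a fixed threshold when starting template × 2^Ct equals a constant, assuming perfect doubling. Each extra cycle therefore signifies half as much template. With reference genes unaffected by cold, ΔCt = Ct(transgene) − mean Ct(references) corrects for loading. The ratio of cold to warm abundance is consequently 2^−(ΔCt cold − ΔCt warm). A three-cycle increase would leave one eighth.

The group should sample wild type and at least three independent lines under both conditions, in biological triplicate, matching the leakage assay's temperature, leaf age and duration. They should report this ratio beside leakage and, if it falls across lines by more than the replicates vary, record the enzyme's value as unresolved.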